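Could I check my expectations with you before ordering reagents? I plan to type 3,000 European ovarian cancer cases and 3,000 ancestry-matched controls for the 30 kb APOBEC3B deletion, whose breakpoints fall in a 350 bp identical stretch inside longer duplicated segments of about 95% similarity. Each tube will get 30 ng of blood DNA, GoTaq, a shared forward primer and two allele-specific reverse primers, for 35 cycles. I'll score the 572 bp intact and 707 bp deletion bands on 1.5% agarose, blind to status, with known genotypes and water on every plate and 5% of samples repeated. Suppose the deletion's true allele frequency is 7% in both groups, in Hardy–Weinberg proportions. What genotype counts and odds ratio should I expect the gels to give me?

A wrong result with clean controls would most plausibly come from an allele that the reference samples do not represent. Duplicated segments can recombine at different positions, so some participants might carry a distinct deletion that lacks a primer site. Their heterozygous samples would be scored as intact, and repeats would agree. However, crossovers anywhere within the 350 bp identical stretch give the same product, and the common APOBEC3B deletion behaves as one old, inherited allele shared across populations. Other deletions would have to make up roughly a tenth of deletion chromosomes just to lower the measured frequency from 7% to 6.3%. They are likely to be much rarer, and equal losses in both groups would still leave the odds ratio at one.

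The similar segments could also allow mispriming or template switching, creating a deletion band from intact DNA. This would arise from sequence that every intact chromosome carries, so the known non-carriers on each plate would expose it. Divergence of about 5% provides enough differences for specific primers, provided that their 3′ ends sit on those differences.

Finally, the shorter product might outcompete the longer one and hide heterozygotes. A difference of 135 bp is too small to make dropout likely with 30 ng of good blood DNA, roughly 9,000 haploid genome copies. The bands separate readily on 1.5% agarose, and known heterozygotes test their balance directly.

The gels should therefore return the true distribution. Each group of 3,000 should contain about 2,595 intact homozygotes showing only the 572 bp band, 391 heterozygotes showing both bands, and 15 deletion homozygotes showing only the 707 bp band, allowing for rounding and sampling. That is about 405 carriers, or 13.5%, per group. The expected carrier odds ratio is 1.0, with a 95% interval of roughly 0.86 to 1.16.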